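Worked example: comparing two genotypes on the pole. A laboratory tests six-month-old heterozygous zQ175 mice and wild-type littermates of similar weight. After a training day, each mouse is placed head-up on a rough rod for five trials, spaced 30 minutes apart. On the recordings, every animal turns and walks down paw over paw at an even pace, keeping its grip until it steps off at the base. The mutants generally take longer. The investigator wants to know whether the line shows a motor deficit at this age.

The standard analysis compares mean descent times and treats the longer time as the poorer performance. Its weakness is that animals which slide, drop or rush can earn short times without good control. This is a concern in BACHD mice from 2 to 12 months and in young N171-82Q mice, both of which can finish ahead of controls despite rotarod deficits. The expected direction must therefore be chosen for the model, age and task, and times must be read together with errors.

Here, every mouse walked evenly and held the rod all the way down. The times in both groups measure controlled descent, and slowing is the expected direction for heterozygous zQ175 mice at six months. The standard analysis is appropriate, and it proceeds as follows.

First, read starting latency, turning time and total time from each recording. Keeping them separate shows where any delay occurs.

Second, reduce the trials to one value per mouse for each measure, using the rule chosen before testing, such as the mean of the four shortest. With no slides or falls present, that rule cannot favor them, and no separate analysis of controlled trials is needed.

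Third, compare genotypes with a two-sided test, such as Welch's t test, examining each sex separately. Give the difference in seconds with its confidence interval, and state that neither group slid or fell.

Fourth, interpret the result in the ordinary way. Reliably slower turning and descent support a motor deficit, which can be presented alongside any rotarod or grip measurements.

Pole results vary among laboratories, so a direction seen at one age on one rod may not carry over. Anyone extending this work should check it with a small filmed pilot. For the present cohort, the longer times can be reported as poorer performance.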